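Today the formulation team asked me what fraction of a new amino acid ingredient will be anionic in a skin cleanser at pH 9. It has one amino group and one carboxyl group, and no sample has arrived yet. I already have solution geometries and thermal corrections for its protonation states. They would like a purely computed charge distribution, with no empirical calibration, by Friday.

Most people would run IEF-PCM with UAKS radii and feed the resulting pKa into Henderson–Hasselbalch. That pKa can be about two units too high, which would understate my anion-to-zwitterion ratio a hundredfold. Both forms have density outside the cavity, so its treatment matters.

I will choose D-PCM and explicitly compensate for the escaped charge. In Gaussian 09 that means `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as PCM input. The last keyword is essential to the expected gain of half a unit to one unit, so I will verify that it took effect. I will also keep the basis moderate, as written.

Water and hydronium get identical treatment. From the free energy of passing a proton from zwitterion to water (kcal/mol, 298 K, 1 M throughout), I get pKa = ΔG/1.364 − 1.74. The anionic fraction is 1/(1 + 10^(pKa − 9)).

The recipe has limited validation, so I will run alanine alongside. I will also report fractions for pKa ± 2, which may show that only a titration can settle the question.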